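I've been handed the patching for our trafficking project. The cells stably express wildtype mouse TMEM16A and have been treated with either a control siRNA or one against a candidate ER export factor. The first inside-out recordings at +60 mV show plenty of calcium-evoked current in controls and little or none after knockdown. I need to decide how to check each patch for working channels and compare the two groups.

My first question is whether calcium could be missing channels that are really there. That happens when mutations damage the calcium-binding site. In that case I would pick the activator least affected by them, probably millimolar cadmium, despite its weakness on the normal channel. But these cells express wildtype TMEM16A, and the siRNA targets another protein. The binding site is unchanged, so ordinary saturating calcium is the appropriate control.

I'll excise into calcium-free solution, take a baseline at +60 mV, apply about 100 µM free calcium and wash it off. I'll measure the reversible current at the same short interval after excision each time, so that rundown doesn't bias the comparison. I'll also keep pipette sizes similar, alternate the groups and use the parental line to check for background current.

Silent patches will stay in the dataset unless there is a technical fault, such as a sealed vesicle. Consistently smaller responses would mean less channel activity per patch. Before attributing that to reduced delivery, I'll ask for surface biotinylation alongside a measurement of total TMEM16A.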